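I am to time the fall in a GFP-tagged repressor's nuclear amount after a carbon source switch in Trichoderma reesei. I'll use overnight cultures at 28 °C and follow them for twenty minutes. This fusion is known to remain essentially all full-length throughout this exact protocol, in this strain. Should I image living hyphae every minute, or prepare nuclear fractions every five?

I'd be letting a tag speak for a protein, which fails if the tag carries on without it. Natural killer cells, for example, get mistaken for T cells after picking up their CD3 marker. The danger with a fungal activator is that it gets degraded while its GFP apparently stays nuclear, so brightness hides the decline.

That takes an appreciable pool of detached GFP, though, and my fusion stays whole in these very conditions and over this very interval. Fluorescence is therefore a reasonable proxy for the repressor. Fractionation would only cost me time resolution. I'll image every minute with unsaturated exposures, correct for bleaching as usual, and read the half-time from the nuclear signal.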